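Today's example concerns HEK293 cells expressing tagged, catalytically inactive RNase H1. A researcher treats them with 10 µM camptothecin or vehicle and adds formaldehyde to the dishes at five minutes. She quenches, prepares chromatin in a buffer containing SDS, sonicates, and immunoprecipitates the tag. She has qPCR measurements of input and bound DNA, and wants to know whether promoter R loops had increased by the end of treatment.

You may remember that camptothecin followed by SDS can cause trouble. That happens when hybrids are purified from unfixed cells. Detergent denatures trapped topoisomerase I, leaving nicks that apparently allow R loops to unwind before the antibody can capture them. In that setting, we wash out the drug and allow roughly 15 minutes for resealing.

Now look at the order of events here. Formaldehyde went in before any detergent. The tagged protein was crosslinked where it was bound, and that protein is what she pulls down. Her signal does not depend on a bare hybrid surviving DNA extraction.

So she should analyze the experiment as it stands. For each promoter, she calculates percent input, checks it against her usual background control and a negative region, and divides the treated value by the vehicle value. She then summarizes those ratios across biological replicates. A reproducible rise supports increased R loops at five minutes. Adding a recovery period would only move her measurement away from the moment she cares about.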